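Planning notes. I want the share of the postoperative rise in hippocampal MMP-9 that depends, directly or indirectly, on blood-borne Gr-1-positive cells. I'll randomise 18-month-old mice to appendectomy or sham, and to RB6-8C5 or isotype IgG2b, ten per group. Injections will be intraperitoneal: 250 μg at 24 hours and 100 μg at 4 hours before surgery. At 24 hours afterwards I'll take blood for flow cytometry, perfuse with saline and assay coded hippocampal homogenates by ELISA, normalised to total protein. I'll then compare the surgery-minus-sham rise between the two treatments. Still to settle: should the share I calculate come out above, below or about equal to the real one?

RB6-8C5 binds Ly6G and, more weakly, Ly6C, depleting neutrophils and some inflammatory monocytes, both within my Gr-1-positive definition. Could it also hit microglia and inflate the share? That would need both antigen and access. Resident microglia carry essentially no Gr-1, and only roughly 0.1% of circulating IgG enters the brain. Even with a leakier barrier in old, operated mice, there is little for it to bind. Microglial changes that follow from losing blood cells belong in the indirect share, and the antibody-treated shams account for baseline shifts.

With depletion confirmed by flow, my estimate should be about equal to the real share. I'll calculate 1 − (RB6-8C5 rise ÷ isotype rise), with a confidence interval.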